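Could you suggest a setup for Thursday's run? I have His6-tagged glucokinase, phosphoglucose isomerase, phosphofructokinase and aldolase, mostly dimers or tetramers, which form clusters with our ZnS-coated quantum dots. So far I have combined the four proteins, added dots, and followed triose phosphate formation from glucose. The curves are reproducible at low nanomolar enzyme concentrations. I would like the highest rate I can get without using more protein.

Start with dots in buffer, then add glucokinase, isomerase, phosphofructokinase and aldolase in that order, mixing gently and waiting 10 minutes after each. Binding is fast and tight, so arrival order probably decides which enzymes become neighbors. Expect pathway order to beat your premix, and reverse order to do worse than either.

Also try adding a quarter of the dots before each enzyme, with 10 minutes between additions, which can raise flux further. Results differ between labs, so compare both with your premix in triplicate, matching concentrations and final incubation, and keep the fastest.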